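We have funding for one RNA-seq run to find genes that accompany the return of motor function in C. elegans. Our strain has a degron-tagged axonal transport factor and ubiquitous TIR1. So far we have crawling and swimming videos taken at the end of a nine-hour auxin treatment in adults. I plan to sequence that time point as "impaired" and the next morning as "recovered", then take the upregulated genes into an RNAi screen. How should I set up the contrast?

Establish those two labels before you sequence. Behaviours can outlast the protein by many hours, each by a different amount, and the protein may remain scarce for days off auxin. Your morning worms could be regaining one behaviour while losing the other, which would send genes associated with decline into a screen for repair.

1. Find when each behaviour starts to fail. Keep adults on auxin for intervals from about 1 to 24 hours, timing the starts so that all are filmed at the same age. Larval timings will not substitute, and swimming need not go first just because it looks harder.

2. Set those onsets beside your nine hours. A behaviour with a later onset should look nearly normal in your existing videos, even if it depends on the factor.

3. Quantify the factor after washout for every pulse you are considering. Longer pulses may recover much less, so take the shortest that gives the defect you care about.

4. Add the hours of low protein after washout to those during treatment. Any behaviour whose delay is shorter than this total may worsen on plain plates.

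5. Pilot that pulse, filming both behaviours at removal and after 24 and 48 hours alongside untreated worms of equal age. Record each as unaffected, recovering, persistently impaired or delayed in onset.

6. Compare untreated tagged worms with and without TIR1. Leaky degradation could alter your reference transcriptome and flag a behaviour sensitive to prolonged partial loss.

Now choose the contrast for one named behaviour, from its measured low point to its measured improvement, with age-matched controls at both times. Test (treated − control) at the later time minus (treated − control) at the earlier time. If the other behaviour declines over that interval, whole-worm RNA cannot tell you which change a gene accompanies, so score both in the screen. Avoid labelling samples "irreversibly damaged" while the factor remains low.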